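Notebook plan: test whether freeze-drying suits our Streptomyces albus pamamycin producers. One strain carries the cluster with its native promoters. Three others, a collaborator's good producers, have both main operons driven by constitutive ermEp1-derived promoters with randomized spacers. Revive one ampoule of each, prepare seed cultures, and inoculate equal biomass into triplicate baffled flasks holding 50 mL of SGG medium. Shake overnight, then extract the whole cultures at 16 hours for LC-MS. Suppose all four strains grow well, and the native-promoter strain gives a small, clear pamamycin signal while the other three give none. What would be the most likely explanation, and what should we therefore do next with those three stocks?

What I would have is pamamycin accumulated by 16 hours, and what I want to know is whether drying damaged the capacity to make it. Good growth establishes survival, but an overnight culture is very young for Streptomyces secondary metabolism, which usually runs over days. The small native signal could simply mark the start of production.

That signal does show that the medium, extraction and LC-MS can work. Whole-culture extraction also removes differences in partitioning between mycelium and broth. But it only validates the harvest time for the other three if they share its production schedule, and their promoters are exactly what was changed.

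I am tempted to say that constitutive promoters should fire earlier, making three blanks alarming. Yet that label does not guarantee constant activity across growth. Synthetic ermEp1 derivatives still depend on the host's transcription machinery and physiological state, and can be weak early and strong later. Being good producers at final harvest says little about onset. The native promoters, responding to their own regulation, could well get going first. All three engineered strains share a promoter backbone, so a common delay requires only one explanation, despite their different spacers.

Could they instead have lost production? Pamamycin burden could select nonproducers, and repeated promoter sequences might permit recombination. However, complete blanks would require nonproducers to take over three separate stocks while the native strain remained competent. Unless I picked single colonies, I would expect some surviving producers in each. Equal inocula and good growth argue against a gross recovery lag, but neither synchronizes expression, and triplicate flasks merely repeat the same early snapshot.

I think the likeliest explanation is that 16 hours precedes detectable production from the engineered promoters. I am moderately confident of that, and these blanks would not establish freeze-drying damage. I will keep all three stocks and repeat their cultures alongside the native strain, sampling at 16, 24, 48, 72 and 96 hours before judging preservation.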